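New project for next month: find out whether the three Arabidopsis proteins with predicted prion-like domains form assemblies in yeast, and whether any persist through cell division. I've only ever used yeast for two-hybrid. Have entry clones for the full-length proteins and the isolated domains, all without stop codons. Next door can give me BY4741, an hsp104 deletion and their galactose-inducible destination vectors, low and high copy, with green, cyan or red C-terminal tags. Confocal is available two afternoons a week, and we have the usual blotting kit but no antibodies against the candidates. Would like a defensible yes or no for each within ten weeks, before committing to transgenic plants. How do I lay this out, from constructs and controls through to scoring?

Score assembly and persistence separately, using all six constructs as green fusions at both copy numbers.

- Weeks 1 to 3: Clone and transform both strains, including tag-only and Sup35NM controls. Check BY4741 is [PIN+] using Rnq1-GFP.
- Weeks 4 to 6: Grow three transformants each in raffinose, then add 2% galactose. Score 200 cells blind at 6 and 24 hours. Use anti-GFP for expression blots and SDD-AGE, which detects detergent-resistant assemblies.
- Weeks 7 to 10: Pulse with galactose, grow 20 or more generations on glucose, and rescore. This needs a weak constitutive red fusion as reporter, so order that vector now, preferably with TagRFP-T. Sup35NM-mCherry can look diffuse in [PSI+] cells, probably because cleaved fragments still glow. Your fusions may differ, so trust a negative only if that reporter marks existing green foci after the pulse.

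Call assembly when foci reproducibly exceed tag-only levels, and persistence when reporter foci exceed those in never-induced cells. The deletion tests Hsp104 dependence. A yeast negative won't exclude assembly in plants.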